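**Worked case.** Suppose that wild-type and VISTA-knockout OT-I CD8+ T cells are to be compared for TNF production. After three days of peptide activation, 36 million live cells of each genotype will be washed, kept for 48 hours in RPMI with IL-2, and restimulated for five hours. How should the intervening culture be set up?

The groups are defined by a single molecule, but spend two days in culture before being compared. Genotype determines only what a cell can make, and its surroundings influence what it actually displays. If maintenance conditions deprive the wild-type cells of surface VISTA, the comparison may understate the difference, and VISTA may be wrongly judged irrelevant to TNF.

Routine splitting causes just this loss, for reasons still unknown. Below about 3 × 10⁶/mL, activated mouse CD8+ cells lose surface VISTA within 24 hours, whereas dense cultures keep it for at least 72.

Taking that threshold as a starting point, divide the live count by 3 × 10⁶ to get the maximum volume, here 12 mL. Dispense 200 µL per well into 96-well plates, treating both genotypes alike. Feed by replacing part of the medium without increasing the volume. Verify VISTA staining against the knockout, then restimulate at the same density.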